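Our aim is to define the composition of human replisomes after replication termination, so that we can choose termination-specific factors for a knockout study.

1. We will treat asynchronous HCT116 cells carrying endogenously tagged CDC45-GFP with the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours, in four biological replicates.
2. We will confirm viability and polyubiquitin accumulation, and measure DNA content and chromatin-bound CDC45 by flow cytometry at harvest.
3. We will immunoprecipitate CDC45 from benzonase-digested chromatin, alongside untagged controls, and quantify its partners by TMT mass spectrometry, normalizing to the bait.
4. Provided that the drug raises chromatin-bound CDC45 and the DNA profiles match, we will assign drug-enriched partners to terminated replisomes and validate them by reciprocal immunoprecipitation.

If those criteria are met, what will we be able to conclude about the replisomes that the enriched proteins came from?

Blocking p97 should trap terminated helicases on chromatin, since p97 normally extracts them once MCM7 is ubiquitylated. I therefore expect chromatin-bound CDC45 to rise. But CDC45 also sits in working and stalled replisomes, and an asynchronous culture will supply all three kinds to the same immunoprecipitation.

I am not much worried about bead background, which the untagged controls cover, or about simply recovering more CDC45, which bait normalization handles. But would matching DNA profiles show that treated cells kept replicating and reached termination? A profile records where cells are, and says nothing about how fast they are moving. Because p97 acts throughout the cycle, six hours of inhibition could slow every phase together and leave the histogram unchanged. Those cells could be viable and full of polyubiquitin, with CDC45 held at forks that never finished. Proteins recruited to such forks would be enriched per unit of bait and would pass reciprocal immunoprecipitation.

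You could therefore conclude only that the partners associate with chromatin-bound CDC45 in inhibited cells, whose replisomes might be stalled or terminated.

Before the proteomics, I would pulse parallel dishes with EdU, wash it out, add drug or DMSO, and measure the DNA content of labelled cells at zero, three and six hours. The DMSO cohort should advance towards 4N. If the treated cohort lags, step 4 cannot assign partners to terminated replisomes, however well the profiles match, and you should not choose knockouts on that basis.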